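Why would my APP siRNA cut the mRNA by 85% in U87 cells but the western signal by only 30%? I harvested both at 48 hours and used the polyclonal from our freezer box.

My best bet is that the polyclonal is seeing something besides APP. Many APP antibodies, especially those against the conserved C-terminus, also recognise APLP2, which runs at a similar size and is untouched by your siRNA. Look up the immunogen, then reprobe with a knockout-validated antibody such as Y188. If the knockdown now looks strong, you have your answer.

Next comes quantification. Saturated bands and high background both compress differences. Run your control lysate at 100, 50, 25 and 12.5% beside the knockdown, starting from about 15 µg, and normalise to total protein. Seeing which dilution the knockdown matches gives you an estimate even if detection isn't linear. You can do both checks with the lysates you already have.

Timing is less likely, because full-length APP turns over within hours in most cultured cells, so 48 hours is usually enough. If a specific antibody still shows little loss within its linear range, harvest at 72 and 96 hours and try a second siRNA. Also check that your siRNA and qPCR assay both target exons shared by all isoforms. U87 cells mainly make APP751 and APP770, and an isoform-specific assay could overstate the total knockdown.

If doubt remains, APP knockout lysate is the cleanest control, since any band left in that lane isn't APP.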